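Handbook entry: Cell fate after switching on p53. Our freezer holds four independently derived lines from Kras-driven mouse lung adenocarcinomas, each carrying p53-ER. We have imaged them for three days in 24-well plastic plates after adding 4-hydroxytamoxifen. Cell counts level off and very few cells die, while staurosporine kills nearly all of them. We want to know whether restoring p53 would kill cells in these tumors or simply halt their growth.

Measure death primarily in 3D, with monolayers alongside. Cells that only arrest on plastic can both arrest and undergo apoptosis in Matrigel and in tumors. Staurosporine does not test whether plastic permits p53-driven death.

1. Embed about 5,000 cells per chambered coverslip well in cold 3:2 Matrigel and medium. Set at 37°C, cover with medium, and allow 48 hours so separate colonies form.
2. Give both formats 100 nM 4-hydroxytamoxifen or vehicle, refreshed daily. Include cells lacking p53-ER to exclude drug toxicity.
3. At 72 hours, stain with calcein AM and ethidium homodimer. Keep gels intact, because extraction may lose dead cells. Calculate dead / (live + dead) across several focal planes.
4. Stain parallel wells for cleaved caspase-3 to identify apoptosis, and pulse others with EdU to detect arrest.
5. Report apoptosis when death and caspase staining both exceed that format's vehicle control. Check that death extends beyond large colony centers, where it occurs spontaneously.

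This advice rests on one mouse model, and other labs' results are mixed, so compare and report both formats for all four lines.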